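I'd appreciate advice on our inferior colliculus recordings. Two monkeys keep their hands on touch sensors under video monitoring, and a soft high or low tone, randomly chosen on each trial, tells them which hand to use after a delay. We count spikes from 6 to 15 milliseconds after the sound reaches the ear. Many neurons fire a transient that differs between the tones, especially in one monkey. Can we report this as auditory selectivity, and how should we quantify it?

A hasty report could mistake the difference between your monkeys for a difference in how they hold still. That concern arises when tuning appears late enough for an animal to recognize the instruction and make a tiny movement that passes the video threshold. One would then try to decode the instruction from each animal's residual motion.

Your window closes at 15 milliseconds, before a learned hand response or its feedback could develop. Random tone order also prevents earlier posture from systematically predicting the cue. You can use the standard auditory analysis.

1. For each neuron, calculate the mean counts H and L for the high and low tones in your existing window.
2. For responsive neurons, compute selectivity as (H − L)/(H + L).
3. Test it by shuffling tone labels, and correct for the number of neurons tested.
4. Present each monkey separately, with its recording locations. The colliculus is organized by frequency, so electrode placement could explain the disagreement.

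Report the result as short-latency auditory selectivity between these two tones.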